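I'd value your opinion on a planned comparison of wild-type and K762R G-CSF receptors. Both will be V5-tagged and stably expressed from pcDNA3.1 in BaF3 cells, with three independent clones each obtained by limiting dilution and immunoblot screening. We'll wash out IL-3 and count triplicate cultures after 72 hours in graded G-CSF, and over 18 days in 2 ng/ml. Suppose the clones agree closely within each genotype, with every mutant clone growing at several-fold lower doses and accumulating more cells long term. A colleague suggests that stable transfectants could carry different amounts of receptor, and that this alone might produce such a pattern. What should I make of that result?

In stable transfectants, pcDNA3.1 integrates at essentially random sites and in varying copy numbers, so each independent clone has its own expression level. Receptor abundance can affect cytokine sensitivity, which would make your colleague's point serious if you were comparing one clone with one other. However, integration is blind to a single codon change, and both constructs share the same promoter, tag and screening.

For that variation to explain your result, all three mutant clones would have to land above all three wild-type clones. That ordering alone has about a one in twenty chance, and they would also have to fall into two tight groups several-fold apart. If accidental expression differences were driving growth, you would expect substantial scatter within each genotype. Close agreement says that they are either small or of little consequence, and your screening V5 blots would already reveal a gross mismatch.

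The mutant could consistently retain more receptor at the surface, since removing a cytoplasmic lysine can impair ubiquitination and ligand-induced downregulation. That would be part of how the mutation acts, so the attribution would still be correct.

I would take the result as good evidence that K762R makes BaF3 cells more sensitive to G-CSF and increases their long-term accumulation at 2 ng/ml. Report the dose shift and growth curves with the three clones as your biological replicates, alongside the screening blots.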